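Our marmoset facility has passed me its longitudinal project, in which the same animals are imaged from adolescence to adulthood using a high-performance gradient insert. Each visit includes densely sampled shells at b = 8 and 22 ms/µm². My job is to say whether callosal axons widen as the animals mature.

First I must compare spherical-mean (SM) and spherical-variance (SV) radii at every age, since a lone axonal compartment makes them coincide. Stable repeats cannot establish that.

From normalized order-zero and order-two harmonic magnitudes, I form y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3). Both enter r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with κ = 7γ²G²δ/(48D₀) using our insert's gradient strength G and pulse width δ.

A gap outlasting noise checks and realistic diffusivities D∥ and D₀ means I report two effective radii. Even rising SV radii could reflect glia: cell bodies cancel, but processes can lift both estimates, generally SM faster.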